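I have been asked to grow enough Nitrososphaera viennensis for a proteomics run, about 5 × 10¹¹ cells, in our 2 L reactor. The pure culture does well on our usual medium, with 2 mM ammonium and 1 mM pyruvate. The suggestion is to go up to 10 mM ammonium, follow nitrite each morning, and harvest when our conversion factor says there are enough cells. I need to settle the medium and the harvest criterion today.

I should raise pyruvate to 5 mM, keeping at least one mole for every two of ammonium. Although these cells fix CO2, they use up pyruvate in scavenging their own peroxide, so more oxidation demands more of it. At 1 mM, division could stop while nitrite kept climbing, and my conversion would promise cells that were never made. The ratio is a working recipe with no established minimum, so I will count through the final days and harvest on those counts. If they flatten as nitrite rises, I will replenish pyruvate and recount.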